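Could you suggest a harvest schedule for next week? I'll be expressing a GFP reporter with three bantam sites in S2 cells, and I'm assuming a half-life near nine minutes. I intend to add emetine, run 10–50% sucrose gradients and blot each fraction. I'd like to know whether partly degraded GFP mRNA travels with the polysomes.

Stop transcription briefly first. With emetine alone, an unstable microRNA reporter's fragments can be too faint to notice on S2 gradient blots, whereas a preceding shutoff makes them prominent. That rests on one reporter, so treat these timings as a starting point.

Give actinomycin D at 5 µg/mL for ten minutes, about one half-life, then emetine at 100 µg/mL for ten more. The share of fragments formed during emetine remains unsettled. Probe both ends of GFP separately, looking for 3′-only species, and run a mutated-site reporter alongside, expecting far fewer.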